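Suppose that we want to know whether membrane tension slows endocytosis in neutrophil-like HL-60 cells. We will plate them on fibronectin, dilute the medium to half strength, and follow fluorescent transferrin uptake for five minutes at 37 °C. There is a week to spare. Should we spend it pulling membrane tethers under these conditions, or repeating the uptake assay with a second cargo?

Both choices start from a treatment that changes size, although the question concerns force. Size is a poor guide to force in anything with stored slack. A pleated surface can open a long way before it begins to resist.

Here the pleats are the cell's surface folds. For a roughly spherical cell, A/A₀ = (V/V₀)^(2/3), so even a doubling of volume calls for only about 60% more apparent area. Neutrophils hold roughly 100% in reserve. A second cargo might be slowed just like the first, perhaps because the cytoplasm is diluted, and we would grow more confident in a tension increase that might never have occurred.

The week is better spent on tethers. Neutrophil-like cells in half-strength medium can nearly double in volume with no detectable rise in tether force, probably because their folds open at almost constant tension. Laboratories differ on this, so it must be checked in the cells at hand.

Pull tethers from the same cells before and after dilution, on fibronectin and within the five-minute uptake window. Include an isotonic sham exchange, and measure volume separately at matching times. Square the force ratio to obtain the apparent tension ratio, assuming constant bending rigidity. Unless that ratio rises relative to the sham, report any slowing as an effect of hypotonic treatment.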